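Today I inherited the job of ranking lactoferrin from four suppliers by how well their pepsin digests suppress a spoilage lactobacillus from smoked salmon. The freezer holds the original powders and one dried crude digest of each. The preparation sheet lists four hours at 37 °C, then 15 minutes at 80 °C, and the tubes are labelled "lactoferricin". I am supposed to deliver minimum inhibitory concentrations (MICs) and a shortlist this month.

What catches my eye is that these tubes are named for one peptide but hold whole digests that went through 80 °C. Lactoferricin can take that treatment. There may be little of it in there, though, and whatever else inhibits growth may be less robust. I could be looking at material some twenty times weaker than it was before heating, and I cannot assume that all four lost equally.

I will therefore start again from the powders. Half of each digest gets 1 M NaOH, stirred in gradually until pH 8.0 holds, which stops pepsin with no heat. The other half gets the old treatment, followed by adjustment to the same pH and salt. I will freeze-dry everything unfractionated, check digestion on a gel, and read MICs as starting protein at a single endpoint. Each plate needs the undigested protein and a salt-matched enzyme blank.

Little is known about how widely this loss occurs, so I will repeat with independent digests and divide heated by unheated MICs. I will take a consistent fourfold gap seriously and disregard a single dilution step. My shortlist will come from the unheated halves, pending confirmation on salmon.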